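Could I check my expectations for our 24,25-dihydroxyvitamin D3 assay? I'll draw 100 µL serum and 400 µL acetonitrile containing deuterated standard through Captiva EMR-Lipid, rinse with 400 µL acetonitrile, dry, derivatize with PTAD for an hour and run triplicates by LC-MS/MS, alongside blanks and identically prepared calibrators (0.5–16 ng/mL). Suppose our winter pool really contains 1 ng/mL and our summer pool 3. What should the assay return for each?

The obvious expectation is about 1 ng/mL for winter and 3 ng/mL for summer. Both sit inside your calibration range, with the winter pool at twice your lowest calibrator.

What could undo that? The step I'd think about is the cartridge, since you're passing a fairly greasy molecule through a sorbent designed to remove lipids. If it kept much of the metabolite, could both pools read low? EMR-Lipid mainly traps long, unbranched hydrocarbon chains, like those on phospholipids, and a bulky secosteroid with three hydroxyl groups is a poor fit. You're also loading in about 80% acetonitrile, which releases the metabolite from its binding protein and keeps it dissolved, and the rinse should recover most of what lingers.

Even so, suppose you lost a third. The deuterated standard goes in before the cartridge, so it would lose essentially the same fraction, leaving the peak area ratio unchanged. Your calibrators take the same route, too. To bias the result, the sorbent would have to treat the labelled and unlabelled molecules differently, which it has no real means of doing, or remove so much that the peak became hard to integrate. Your winter aliquot holds 100 pg, so even with that loss you'd have roughly 65 pg to derivatize. That is ample for a reasonably sensitive triple quadrupole, given how much PTAD improves ionization.

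So the obvious reading holds. The blanks should show no meaningful analyte peak, and the triplicates should agree to within roughly 10%, perhaps with a little more relative scatter at the lower level. Expect about 1 ng/mL for the winter pool and 3 ng/mL for the summer pool, a clearly resolved threefold difference.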